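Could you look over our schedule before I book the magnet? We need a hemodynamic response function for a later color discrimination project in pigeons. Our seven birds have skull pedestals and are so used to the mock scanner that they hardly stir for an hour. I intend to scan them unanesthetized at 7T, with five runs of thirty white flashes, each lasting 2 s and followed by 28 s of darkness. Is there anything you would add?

I would add a drink to every flash. Birds that calm tend to fall asleep in the dark, and rejecting those trials could leave you little to average.

1. Get approval to remove water the evening before, and return it after scanning.
2. Clamp the pedestal, leave the lower jaw free, and confirm that each bird drinks from a cup at its beak tip. Held this way, the head should move negligibly.
3. Pump in about 0.2 ml during each flash and pump it out after 1 s. Require no response.
4. Put a piezoelectric sensor under the jaw and subtract a nearby reference sensor to remove scanner interference. If drinking ceases, check for sleep or satiety.
5. Find the responsive entopallium with run one, and estimate your curve there from the other four.

Rewarded cues activate many regions, which is why I would stay in primary visual tissue. Even there, regression cannot separate flash from drink. Should that matter, include trials of each alone while filming the eyes. Film a pilot anyway, since nobody has firmly established how much the water helps.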